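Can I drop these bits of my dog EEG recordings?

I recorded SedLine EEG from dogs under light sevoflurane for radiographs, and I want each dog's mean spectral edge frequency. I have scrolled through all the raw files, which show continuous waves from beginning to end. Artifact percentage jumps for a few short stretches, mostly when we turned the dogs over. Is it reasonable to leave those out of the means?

Yes, leave them out. Dropping flagged data becomes risky when anesthesia is deep enough to flatten the EEG, because SedLine sometimes calls that suppression artifact and you would lose the deepest periods. Your raw traces show continuous activity throughout, so there is no suppression to lose. Brief flags during turning fit ordinary movement or tugged leads. Apply the same exclusion rule to every recording, average the remaining spectral edge values within each dog, and say how much time you removed.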